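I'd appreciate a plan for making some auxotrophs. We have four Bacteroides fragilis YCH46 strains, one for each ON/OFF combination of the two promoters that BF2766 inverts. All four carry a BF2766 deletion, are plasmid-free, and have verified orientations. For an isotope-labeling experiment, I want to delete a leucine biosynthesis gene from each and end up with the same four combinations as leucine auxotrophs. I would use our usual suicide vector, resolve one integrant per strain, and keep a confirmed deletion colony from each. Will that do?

A set of mutants with identical promoter states can arise when the deletion itself removes the enzyme that flips them. In YCH46, deleting BF2766 freezes both promoters and can return only one of the four combinations. Someone making the panel from wild type therefore types independent lineages and, if necessary, restores the gene on a plasmid and then cures it.

Your four parents already lack BF2766, and the gene you are removing makes a biosynthetic enzyme with no role in inversion. Each auxotroph will inherit its parent's combination, which is exactly what you want. One integrant per strain will do.

1. Clone the regions flanking the leucine gene into your suicide vector, designing an in-frame deletion that leaves neighboring genes intact. Verify the insert by sequencing.
2. Conjugate the construct into each of the four parents. Keep the matings separate and label them by parental combination.
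3. Select integrants anaerobically on rich medium, using the vector's antibiotic and your normal selection against the donor. Purify one integrant from each parent and confirm integration by PCR.
4. Grow each without the vector's antibiotic to allow the second crossover. Apply your usual counterselection, or screen for loss of resistance if the vector has no counterselectable marker. Keep leucine available throughout.
5. Test the resolved colonies with primers outside the cloned flanks, since resolution can give either the deletion or the original allele. Restreak one deletion colony per parent, and confirm the junction and loss of the vector.
6. Compare growth in defined medium with and without leucine, as you would for any new auxotroph, using washed cells and the matching parent as a control.

Freeze the four confirmed auxotrophs under their parents' ON/OFF designations, and proceed to the labeling experiment.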